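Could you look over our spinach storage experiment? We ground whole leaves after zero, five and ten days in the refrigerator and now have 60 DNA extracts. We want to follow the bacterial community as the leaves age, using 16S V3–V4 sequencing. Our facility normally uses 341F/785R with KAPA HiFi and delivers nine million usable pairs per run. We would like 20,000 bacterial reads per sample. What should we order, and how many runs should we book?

Hold the booking, because the usual primers will spend most of your reads on spinach chloroplast. One mismatch at the reverse primer's 3′ end can almost abolish those reads without blockers, provided the polymerase leaves it in place.

1. Compare the primers with spinach chloroplast and mitochondrial small-subunit sequences. Choose a final reverse-primer base that is conserved among bacteria but mismatches chloroplast. If none exists, use another method.

2. Have that primer made with a phosphorothioate bond joining its last two bases. This is the crucial detail, because KAPA HiFi edits away unprotected mismatches, letting chloroplast amplify again. Non-proofreading Taq also avoids the problem. Findings differ among labs, including an unexplained case of suppression without reported protection, so verify your own combination in step 5.

3. Search a reference database, permitting no mismatches in the five terminal bases. Look particularly for losses among Cyanobacteria, Chloroflexi, Planctomycetes and Synergistetes. Drop this design if it excludes groups you need.

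4. Run one PCR with adapter-bearing primers and gel-purify the product. Adapt the NEBNext program to your enzyme: 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute.

5. Sequence a few extracts with standard and redesigned primers, including day-zero leaves, which probably carry the fewest bacteria. Count bacterial, chloroplast and mitochondrial reads, verifying the organelles against spinach references. Unless chloroplast nearly disappears, recheck the alignment, protection and polymerase.

6. Calculate samples per run as N = R × f / (D × s), using usable pairs R, lowest pilot bacterial fraction f, desired depth D and pooling margin s. If f were 0.1, then 9,000,000 × 0.1 / (20,000 × 1.5) would allow 30 samples, so you would book two runs.

The provisional expectation of 30–90% bacterial reads applies to grapevine galls after confirmed suppression, and leaves may fall well below it. Most remaining reads should be mitochondrial, so consider a mitochondrial blocker if they limit depth.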